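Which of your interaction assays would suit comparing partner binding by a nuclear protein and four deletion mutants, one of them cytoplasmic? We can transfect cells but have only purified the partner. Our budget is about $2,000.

I'd use a pull-down, with your purified partner on beads and lysates from cells expressing each of the five constructs. Binding happens in the tube, so the cytoplasmic mutant gets equal access to the partner and you have nothing more to purify.

Give all five the same tag. Extract with about 300 to 400 mM NaCl, dilute to 150 mM, treat with nuclease and clarify. Match the tagged protein levels using untransfected lysate, then incubate with about 5 µg of immobilized partner for two hours at 4 °C. Wash four times and blot bound protein alongside input. Include tag-only lysate and beads carrying an unrelated protein, and try two or three lysate amounts, because saturation hides differences.

Beads, one antibody and transfection reagent for three repeats should fit within $2,000, though check current prices.

For better numbers, fuse the constructs to NanoLuc and read the same pull-down in a luminometer. Co-IP is the fallback if the partner needs modifications that your purified preparation lacks. Choose NanoBRET only if you need live-cell evidence, and add an NLS to the cytoplasmic mutant first so that mislocalization doesn't look like lost binding. An added NLS might also replace a deleted basic motif in binding, so check any rescue against the pull-down of the mutant without it.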